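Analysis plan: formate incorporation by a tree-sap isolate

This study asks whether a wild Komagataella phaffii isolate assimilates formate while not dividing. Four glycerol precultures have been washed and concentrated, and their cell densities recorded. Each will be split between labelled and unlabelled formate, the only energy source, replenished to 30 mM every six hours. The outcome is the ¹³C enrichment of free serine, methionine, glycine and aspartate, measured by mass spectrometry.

The primary comparison will use a 24-hour harvest, scoring the drop in each corrected unlabelled fraction against controls. Longer incubation can reduce enrichment despite replenishment, probably because starving cells refill their pools from old biomass. Consumption will be calculated at each feed as the concentration decrease divided by time and cell density, and a sharp slowdown will trigger earlier harvest. As the best time is uncertain, secondary samples will be taken at 2 and 72 hours. Weak labelling at 72 hours, expected except in methionine, will not count against assimilation.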